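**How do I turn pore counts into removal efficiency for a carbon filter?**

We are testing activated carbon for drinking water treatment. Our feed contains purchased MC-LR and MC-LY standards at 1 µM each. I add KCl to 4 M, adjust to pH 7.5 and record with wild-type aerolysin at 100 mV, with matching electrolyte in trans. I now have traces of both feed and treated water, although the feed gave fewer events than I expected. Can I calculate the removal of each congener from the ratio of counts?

**Best answer:** That ratio could make a good filter look useless, because your feed is probably overloading the pore. Aerolysin catches these peptides readily and releases them slowly. Too much analyte produces blockades with two levels that often never clear, so a stronger solution can give fewer countable events. MC-LY can do this at only 50 nM.

1. **Dilute the feed at least fortyfold.** This brings both congeners to 25 nM or less. MC-LR works at about 50 nM, but MC-LY sets the limit here. Prepare several dilutions of the treated water too. Filter at 0.2 µm and finish every sample at 4 M KCl, pH 7.5.

2. **Use 160 mV throughout.** At 100 mV, MC-LY stays in the pore too long to give useful numbers.

3. **Look at the raw current.** After adding sample to cis, you should see single-level drops that recover fully. Steps or sticking call for further dilution and a voltage check. Clean events arriving less than once a second just need more time.

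4. **Characterize each standard.** Obtain over 500 events per congener from three or more pores, accepting durations up to 10 seconds. Blockade is 100 × (I₀ − I)/I₀ for open current I₀ and blocked current I. Fit Gaussians to blockades, which should fall around 40–60%, and exponentials to durations.

5. **Assign peaks by blockade.** Durations overlap, so confirm identities by spiking spare aliquots with each congener in turn, staying within the working concentrations.

6. **Quantify each congener.** Get its frequency from an exponential fit of inter-event times, then compare that with blanks and its own calibration under identical conditions. After correcting for all dilution, percentage removal is 100 × (1 − treated concentration/feed concentration).

These working concentrations rest on limited evidence and may need lowering in a mixture. Check that another twofold dilution roughly halves the frequency without moving the peaks.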